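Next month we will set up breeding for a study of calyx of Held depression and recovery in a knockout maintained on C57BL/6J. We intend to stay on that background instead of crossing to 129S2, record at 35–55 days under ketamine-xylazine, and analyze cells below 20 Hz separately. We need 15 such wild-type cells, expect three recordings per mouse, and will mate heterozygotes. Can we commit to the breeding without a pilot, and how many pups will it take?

**1. Can this plan be relied on without a pilot?**

Yes. This strain, age range and anesthetic are the conditions under which quiet wild-type calyces are known to lose about 40% of their strength during sound. Crossing to 129S2 would give F1 animals with roughly doubled spontaneous firing and too little depression to follow recovery. Routine auditory brainstem responses will confirm each animal's hearing.

**2. Why should breeding be sized around the quiet cells?**

They show the greatest wild-type depression, and merging them with faster cells can cut a genotype difference roughly in half. They make up only about half of wild-type recordings, so obtaining 15 takes about 30 cells, or ten mice. The faster cells get their own comparison.

**3. How many pups are needed?**

With Mendelian inheritance, a quarter of the offspring will be wild type and a quarter will be knockouts. Ten of each therefore requires about 10 / 0.25 = 40 pups. Add your normal margin for losses, and stagger the C57BL/6J matings so that every litter can be recorded at 35–55 days.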